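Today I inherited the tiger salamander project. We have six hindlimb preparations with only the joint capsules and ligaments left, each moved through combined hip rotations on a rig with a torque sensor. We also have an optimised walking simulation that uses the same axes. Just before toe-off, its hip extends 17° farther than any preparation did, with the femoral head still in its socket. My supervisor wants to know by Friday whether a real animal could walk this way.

I should keep this gait as a candidate and judge it against the bone poses of walking salamanders, preferably from biplanar X-ray video covering full strides. My instinct says a stripped hip must move at least as far as a living one. But normal walking can overshoot cadaver extension by around 20°, and cadavers can differ among themselves by 40° or so. Support for those sizes is slim, so I need our own numbers.

For Friday, I will write out all six extension maxima with their abduction and long-axis angles, then see how far each hip exceeds the other five. Even with perfect testing, a seventh animal has a one-in-seven chance of setting a new record.

I also need the torque logs and sampling density near toe-off. If we stopped early every time to protect the tissue, comparing specimens won't reveal it. Any sound preparations can be pushed harder, provided I drop trials with loosening or tearing.

I will run the simulation with measured and widened limits. If 17° resembles our spread, my answer is "outside the sampled range, not excluded, and awaiting confirmation in living animals."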